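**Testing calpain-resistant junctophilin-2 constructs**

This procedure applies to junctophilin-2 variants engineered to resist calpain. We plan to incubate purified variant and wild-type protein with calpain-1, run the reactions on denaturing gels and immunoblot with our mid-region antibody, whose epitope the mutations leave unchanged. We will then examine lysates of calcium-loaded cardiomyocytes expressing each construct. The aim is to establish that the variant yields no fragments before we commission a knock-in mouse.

1. **Digest both proteins with 0.01, 0.1, 1 and 10 U/ml calpain.** The range helps you find a partial wild-type digest.

2. **Run matching dilutions for Coomassie staining and blotting.** A clean blot alone cannot establish resistance. A mid-region antibody can barely register short junctophilin-2 fragments that stain clearly and contain its entire epitope, perhaps because it binds them less well.

3. **Identify stained products by mass spectrometry and antibodies to both ends and the middle.** The variant could be cut at new sites.

4. **Divide each stain intensity by that form's sequence-calculated mass.** Compare the resulting fragment-to-intact ratios with the blot's to reveal underreported products. Try another antibody for any that barely show.

5. **Spike digest into denatured cardiomyocyte lysate.** Detection there need not match detection in buffer, so each fragment needs a positive control.

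6. **Decide from the validated measurements.** Treat a missing band as inconclusive if its spike is invisible. Advance the variant when it stays intact by stain under conditions that cleave wild type, and its lysates lack fragments you have shown you can detect.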